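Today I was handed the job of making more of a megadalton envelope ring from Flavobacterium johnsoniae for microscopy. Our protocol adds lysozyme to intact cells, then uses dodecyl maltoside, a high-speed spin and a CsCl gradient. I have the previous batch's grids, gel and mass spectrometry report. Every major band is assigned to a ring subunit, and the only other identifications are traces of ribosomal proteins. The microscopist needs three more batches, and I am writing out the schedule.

Does the lysozyme step need moving? Treating only whole cells causes trouble when surviving peptidoglycan apparently links OmpA-like proteins into large particles that swamp the target. In that case I would lyse first, digest the high-speed pellet and spin it down again.

Here, though, ring subunits account for all the major bands, and the report lists no wall-binding contaminants. A later digestion would have little to release, while adding a warm incubation and another spin. I will make all three batches with the existing protocol and check each on a gel as usual.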